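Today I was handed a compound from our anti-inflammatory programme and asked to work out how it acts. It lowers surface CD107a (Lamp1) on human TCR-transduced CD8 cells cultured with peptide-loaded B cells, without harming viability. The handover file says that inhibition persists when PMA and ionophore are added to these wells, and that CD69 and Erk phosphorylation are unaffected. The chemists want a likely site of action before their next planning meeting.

Most people would begin with a granule fusion assay, reasoning that anything the drugs cannot rescue must lie at the end of the pathway. But what have I actually bypassed? Only TCR signalling. Robust secretion still needs an integrin grip on the B cell, whereas CD69 can rise without one. A compound that loosened that grip would fit this file, and even normal centrosome polarisation would not clear it.

Above all, I need wells without targets. For vehicle and compound, I will run medium, stimulants alone (10 ng/mL PMA, 1 µM A23187), loaded B cells alone, and the combination. I will titrate antigen, compare 10 µg/mL anti-LFA-1 with its isotype, and stain CD107a and CD69 at 90 minutes.

The combination minus stimulants alone gives me the target-dependent CD107a. If only that shrinks, I lean towards contact. If the stimulants-only signal falls, I lean towards secretion, as long as vehicle cells clearly exceed background. This reasoning comes largely from mouse cultures, and labs report mixed results, so I must establish that baseline in our donors.

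Next I will count conjugates. I will dye the partners differently, combine them 1:1, spin at 100 × g, incubate, and resuspend in 2% paraformaldehyde, then take double-positive events over total T cell events.

Then I will ask whether ICAM-1 still boosts the response to peptide-MHC beads, with both ligands on one bead. A missing boost points to the LFA-1 pathway. In that case I will separate binding from pulling using ICAM-1 adhesion and DNA tension probes, remembering that an independent role for force is less secure.

I should also confirm ICAM-1 on the B cells, since ineffective blockade would not exclude other integrins.

Granule work waits until contact checks out. Meanwhile, I will tell the chemists that inhibition survives TCR bypass and could involve adhesion, granule delivery or fusion.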